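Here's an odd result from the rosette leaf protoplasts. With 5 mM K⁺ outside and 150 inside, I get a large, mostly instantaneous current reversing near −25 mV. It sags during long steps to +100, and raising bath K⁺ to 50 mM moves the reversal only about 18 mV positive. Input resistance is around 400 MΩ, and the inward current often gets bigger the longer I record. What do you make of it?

This looks like a weakly rectifying, AKT2-like potassium current plus growing leak. These channels are already open at the hold and close at positive voltages, hence the instantaneous current and sag. Pure potassium current would reverse near −86 mV and shift 58 mV, so leak or other ions contribute. Brief ramps after different steps cross at the gated current's own reversal. Leave leak subtraction off.

If your cells open before a gigaseal, negative holding may be driving the growth. Try a 0 mV command while they settle (allow ten minutes) and between sweeps, checking resistance with small steps.

To test for nonselective channels, replace bath cations with NMDG, keeping calcium, then try 100 µM gadolinium. A large loss of inward current with a negative reversal shift favours cation channels, potassium included, while little change suggests leak or anion efflux. Gadolinium can also tighten seals, so block alone proves little.

Next time, rechloride the wire and use a gluconate internal with 5 mM EGTA to limit anion currents.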